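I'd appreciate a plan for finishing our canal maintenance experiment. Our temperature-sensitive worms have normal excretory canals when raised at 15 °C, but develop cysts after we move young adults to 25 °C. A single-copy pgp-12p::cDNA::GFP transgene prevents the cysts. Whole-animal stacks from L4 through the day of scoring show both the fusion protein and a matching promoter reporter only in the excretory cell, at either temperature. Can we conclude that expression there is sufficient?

Your mutant loses gene function only in adulthood, and you have imaged the driver throughout that period. Rescue from pgp-12 becomes hard to interpret when the phenotype depends on embryonic activity, as canal length at hatching does, because the promoter is then active in other tissues too. Your animals develop normally at the permissive temperature, and no fusion protein is detectable elsewhere when you shift them. The usual reading therefore holds, and you can keep this driver.

Raise wild-type, mutant and rescued mutant animals together at 15 °C, along with wild-type animals carrying the transgene. Move half of each group to 25 °C as young adults and leave the rest as unshifted controls. Record that the canals are normal at the start, then count cysts after your established interval, blind to genotype. Repeat on separate days and compare the fraction of affected animals.

If protection holds, report that expression in the excretory cell is sufficient to maintain adult canals. Show your existing stacks beside the rescue data so readers can see the stages covered.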